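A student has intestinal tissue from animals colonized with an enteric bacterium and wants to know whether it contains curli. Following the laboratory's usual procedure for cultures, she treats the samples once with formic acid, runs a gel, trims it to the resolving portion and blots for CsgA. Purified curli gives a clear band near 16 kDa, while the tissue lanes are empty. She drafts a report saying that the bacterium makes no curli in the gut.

**Question 1. She discarded the wells after treating tissue only once. Why does that matter?**

Fibers in tissue can withstand a treatment that breaks up curli from cultures. They are too large to enter the gel, so essentially all her signal may have gone out with the trimmings. Her standard does not exclude this, because purified curli, even when spiked into tissue, may dissociate more readily. Shielding by debris is a possible but unproven explanation.

**Question 2. How should she repeat the experiment?**

The essential change is to complete three cycles of acid and drying. She should pulverize cecum and colon under liquid nitrogen and boil 50 mg for 10 minutes in 500 µL of SDS sample buffer. After 5 minutes at 25,000 × g, she washes the pellet twice with 500 µL of water.

For each of the three cycles, she suspends the material in 500 µL of fresh 90% formic acid in a fume hood, freezes all of it at −80°C for 1 hour, and lyophilizes it for 24 hours in acid-compatible equipment.

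She resuspends the final residue in 50 µL of 1× SDS sample buffer and clears it for 2 minutes at 25,000 × g. Without boiling or delay, she loads 20 µL of supernatant on a 12% gel with a 5% stack, next to acid-treated purified curli. The stack and wells stay on for transfer.

**Question 3. How should she read the new blot?**

Monomer at 15–17 kDa and dimer at roughly twice that indicate curli, provided identically processed tissue from uncolonized animals, and ideally from carriers of a curli-deficient mutant, lacks them. Specific signal restricted to the well means more cycles are needed. Empty lanes may reflect sparse colonization, so she needs several animals and their bacterial loads. Support for the procedure is qualitative and limited to Salmonella in mice, so she should confirm a shift from well to bands in equal aliquots given zero, one and three cycles.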